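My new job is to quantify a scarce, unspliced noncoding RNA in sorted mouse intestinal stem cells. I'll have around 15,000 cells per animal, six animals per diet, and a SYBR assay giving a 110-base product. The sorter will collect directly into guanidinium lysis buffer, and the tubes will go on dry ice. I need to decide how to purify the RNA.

Gut RNases would be the usual worry, but the guanidinium will inactivate them as the cells arrive. The harder problem is that my signal has two possible sources, and only purification excludes one. When an unwanted source is incompletely excluded, it adds a background that makes small quantities look larger and contrasts look flatter.

An unspliced RNA gives the same amplicon as its genomic locus. Carried-over DNA could therefore hide a dietary effect, or persuade me that these cells express something they don't.

I can't work out the best kit from first principles. In tiny zebrafish samples, RNeasy Plus Micro clears almost all DNA with just its gDNA Eliminator column, while DNA persists through the RNAqueous Micro DNase and partly through another digest. With no known explanation, I can only suspect that mouse cells behave likewise.

I'll try RNeasy on spare 15,000-cell samples and digest half of each eluate with heat-labile double-strand-specific DNase. Then I'll run 2 ng without reverse transcriptase, plus blanks, against my locus and a mouse multicopy repeat, which should catch residue that my locus misses. If undigested RNA gives only a weak repeat signal, the column suffices. If my locus amplifies, I'll keep the digest and retest.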